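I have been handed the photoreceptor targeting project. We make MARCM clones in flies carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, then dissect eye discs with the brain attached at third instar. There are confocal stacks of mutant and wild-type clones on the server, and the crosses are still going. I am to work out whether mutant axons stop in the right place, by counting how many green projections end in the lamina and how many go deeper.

Before counting, I need to know what a sample without clones looks like. My instinct says dark, but Bolwig's nerve, the larval optic nerve, is expected to express GFP here despite Tub-Gal80. My baseline is therefore one green bundle running through the optic stalk into the brain. Since it passes the lamina, counting everything green would add a false deep projection to every hemisphere. With only a few clonal axons each, that could look like a phenotype.

This is how I will proceed.

1. I will image larvae of the complete genotype that have had no heat shock. I expect the nerve, with no labeled retinal growth cones in the lamina or medulla. GFP-negative animals would show me only autofluorescence.
2. In each stack, I will find the nerve first and exclude it. It starts near the mouth hooks, crosses the eye-antennal disc without having cell bodies there, follows the stalk and ends in the larval optic neuropil. If I cannot find it, I will check for tearing, a shallow stack or a missing driver or reporter.
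3. I will count only axons that I can trace to green cell bodies in the disc. That requires sparse clones and stacks covering the whole disc, stalk and lobe.
4. I will assign identity with nuclear Senseless for R8 and Ro-tau-lacZ for R2-R5. The latter marks the nerve too, so double labeling beyond the lamina does not prove mistargeting.
5. I will score wild-type clones identically, since a few R2-R5 axons near the nerve normally reach the medulla.

Samples without green disc cells should then score zero. A lone green nerve is no reason to discard anything, whereas a fully green photoreceptor field would make me suspect missing Gal80.

The evidence for this labeling is limited and qualitative, and its cause is untested, so my unshocked larvae must confirm it in our stocks.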